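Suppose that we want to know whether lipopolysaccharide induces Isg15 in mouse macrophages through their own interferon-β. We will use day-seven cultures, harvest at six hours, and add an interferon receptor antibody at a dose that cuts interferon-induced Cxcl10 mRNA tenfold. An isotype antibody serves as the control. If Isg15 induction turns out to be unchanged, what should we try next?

Begin with where the evidence of inhibition comes from: it belongs to a different output from the one being judged. Outputs of one pathway can need very different amounts of signal, and one that is satisfied by a trickle will conceal the loss of all the rest. Badly weakened bacterial sensor kinases, for example, can still drive a full reporter response in cells, although direct assays of the purified enzymes expose the damage.

Here the trickle would come from receptors that escape the antibody. We do not know that Isg15 saturates before Cxcl10 in these cultures, but if it does, we could dismiss a necessary mediator and start hunting for an alternative that does not exist.

The next experiment should therefore test blockade of Isg15 itself, since a tenfold fall in another transcript cannot establish it. Dilute recombinant interferon-β until Isg15 returns to baseline, measuring both genes at six hours. Choose an interferon dose that fully induces Isg15 and covers what the macrophages plausibly encounter. Titrate the antibody against it, seeking a nontoxic concentration that brings Isg15 close to baseline. Then run vehicle, lipopolysaccharide and interferon, each with and without blockade. Read an unchanged lipopolysaccharide response as support for independence only if the antibody prevents interferon from inducing Isg15.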